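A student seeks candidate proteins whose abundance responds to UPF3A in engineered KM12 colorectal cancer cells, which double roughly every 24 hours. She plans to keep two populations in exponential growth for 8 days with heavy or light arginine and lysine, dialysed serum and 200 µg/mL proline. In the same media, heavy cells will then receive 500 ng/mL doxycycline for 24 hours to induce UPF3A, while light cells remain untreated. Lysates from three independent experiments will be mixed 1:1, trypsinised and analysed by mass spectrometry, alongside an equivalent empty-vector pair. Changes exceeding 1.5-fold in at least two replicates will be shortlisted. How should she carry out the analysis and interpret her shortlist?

In SILAC, newly made proteins incorporate the supplied heavy or light amino acids, so each tryptic peptide appears as a pair whose intensity ratio reports relative abundance. Any old light protein in the heavy cells would count as control signal. However, eight days is about eight doublings, which leaves roughly 1/256, or 0.4%, by dilution alone, and degradation reduces that further. A true 1.5-fold increase would read as about 1.49, so this is negligible. Dialysed serum limits outside light amino acids, and the added proline suppresses arginine-to-proline conversion.

She should therefore proceed as planned. She should search the spectra with the appropriate heavy labels at 1% peptide and protein false discovery rates, remove contaminants and decoys, and require at least two quantified peptide pairs per protein. She should then calculate log2 heavy-to-light ratios and centre each sample on its median to correct small mixing errors. After confirming UPF3A induction, she can shortlist proteins beyond ±0.585 in the same direction in at least two replicates. Proteins that shift similarly in the empty-vector pair should be removed, since they reflect doxycycline or the labelling conditions.

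The remainder are candidates whose abundance responds, directly or indirectly, to 24 hours of UPF3A induction, with high ratios indicating increases and low ratios decreases. She should rank them by size and consistency, then confirm the strongest by immunoblotting and use RT-qPCR to see whether their mRNAs also change.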